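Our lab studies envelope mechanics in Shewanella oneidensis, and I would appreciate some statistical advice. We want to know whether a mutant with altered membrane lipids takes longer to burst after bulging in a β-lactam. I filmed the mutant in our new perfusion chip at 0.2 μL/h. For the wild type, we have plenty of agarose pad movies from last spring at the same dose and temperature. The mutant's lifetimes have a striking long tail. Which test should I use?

Most people would run a rank test on the two existing datasets. However, no test can separate genotype from platform here. Even slow perfusion can detach bulges, halting the growth that would have ruptured them. Tension equals turgor pressure times radius divided by two, so a bulge that stops enlarging can survive a long while. Your tail could arise that way.

Above all, put the wild type through the same chip, with identical flow, drug and medium changes. Compare the mutant with that flow-only control.

Acquire images at least every two seconds, continuing long enough to cover the tail. Begin each lifetime at a fixed radius you can resolve, for example 0.2 μm, and end it at rupture, noting the radius in the last intact frame. Where a cell has several bulges, take the one that ruptures first. List separately any events lasting less than a frame or a second, whichever is longer. Bulges that drift out of view or survive the recording are censored.

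Throughout, watch the connection to the cell. Log detachment as soon as you see a gap or independent motion, then track the bulge and cell body separately. Reexamine any bulge whose growth stalls.

For each strain, give the proportion that detached and plot lifetimes with and without them. Make detachment an outcome that competes with attached rupture. Longer-lived bulges have more time to come loose, so exclusion alone distorts the comparison. Now apply your distribution-free test, allowing for censoring, and add bootstrap intervals, as these times tend to be roughly exponential.

The flow effect has only limited support, from E. coli, and how much detachment explains is unsettled. Check your own tail by plotting radius over time and looking for plateaus following separation. Should attached wild-type bulges also last longer in the chip than on pads, investigate other differences between the setups and try reduced or stopped flow.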